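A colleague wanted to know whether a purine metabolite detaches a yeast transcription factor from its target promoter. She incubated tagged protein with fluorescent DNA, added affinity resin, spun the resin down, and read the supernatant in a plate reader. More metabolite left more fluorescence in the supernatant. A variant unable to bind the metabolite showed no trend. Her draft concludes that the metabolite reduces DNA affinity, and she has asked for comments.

The weak point is the spin, which collects nonspecific protein-DNA precipitate along with the resin. A metabolite that prevents precipitation would brighten the supernatant with little change in affinity. The variant cannot settle this, since losing metabolite binding abolishes either mechanism.

She should repeat the series with a clearing spin before adding resin. Relative to a DNA-only tube, let S be the fluorescence remaining after that spin and F the fluorescence remaining after complete protein capture, corrected for dilution. Insoluble or lost DNA is then 1 − S, and soluble complex is S − F. Release predicts that complex falls as F rises. Steady complex with shrinking losses points to solubilization. Running unrelated DNA and the variant alongside will show whether the losses are nonspecific and whether preventing them requires binding.

The affinity claim needs full titrations in cleared solution, using conditions where spinning removes little material. She should compare Kd without ligand, with saturating metabolite, and with a nonbinding analogue, keeping her conclusion only if the increase clearly exceeds replicate uncertainty and the analogue's effect.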